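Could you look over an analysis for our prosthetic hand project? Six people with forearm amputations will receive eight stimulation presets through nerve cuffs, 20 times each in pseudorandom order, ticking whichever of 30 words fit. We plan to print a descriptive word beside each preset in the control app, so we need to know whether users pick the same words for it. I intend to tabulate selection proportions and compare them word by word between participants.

Your word-by-word comparison is the right analysis.

It would mislead if you were asking whether sensation changes at the same settings for everyone. People can mark one transition with entirely different words, and that question calls for correlating each person's distances between stimuli. But you are choosing words to print. If one user calls a preset "buzzing" and another calls it "tingling," that is exactly the disagreement you need to see.

1. Drop unfelt trials, and exclude a preset for anyone who misses it on more than a quarter of presentations.
2. For each person and preset, divide the number of ticks for each word by the number of felt trials.
3. For each preset, correlate the 30 proportions between every pair of participants.
4. Set the six people's proportions side by side to see which words are widely chosen and which are one person's favorite.

Label each preset with a word that most participants regularly choose for it. Where no word is shared, give the preset a number.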